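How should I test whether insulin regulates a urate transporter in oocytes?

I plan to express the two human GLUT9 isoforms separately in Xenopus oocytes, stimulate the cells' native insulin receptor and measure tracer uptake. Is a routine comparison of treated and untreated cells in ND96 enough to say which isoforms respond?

That quick comparison would lead you to call GLUT9a insensitive to insulin, although it can respond strongly. It shows no detectable stimulation in ND96, which has 2 mM K⁺, yet insulin raises its uptake about threefold when K⁺ is absent. Even the order changes, with GLUT9b giving the larger fold change in ND96 and GLUT9a the larger one without K⁺.

Here is how to run it.

1. Inject separate groups from one batch with GLUT9a cRNA, GLUT9b cRNA or water. Leave them in ND96 during expression, because a long spell without K⁺ runs down their ion gradients.
2. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. This isotonic medium is better for detecting stimulation of either isoform.
3. On the assay day, rinse the oocytes into it. Give half of each group 1 μM insulin and half vehicle, at about 25°C.
4. Measure labeled urate uptake in the same medium, within the linear part of the time course. Wash in ice-cold medium, lyse and count.
5. Subtract the water-injected mean for the corresponding treatment.
6. Calculate both treated minus untreated uptake and treated divided by untreated uptake.

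You need both numbers because the medium changes the starting points. Basal uptake is similar for the two isoforms in ND96, whereas GLUT9b starts almost three times as high as GLUT9a without K⁺. Ratios alone conceal that difference.

The medium is unphysiological, so what you are measuring is a capacity to respond, and a flat result in ND96 remains true for ND96. Add an ND96 arm if you also want near-physiological basal activity. For your question about which isoforms can respond, treat and assay without K⁺, and state the buffer whenever you rank them.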